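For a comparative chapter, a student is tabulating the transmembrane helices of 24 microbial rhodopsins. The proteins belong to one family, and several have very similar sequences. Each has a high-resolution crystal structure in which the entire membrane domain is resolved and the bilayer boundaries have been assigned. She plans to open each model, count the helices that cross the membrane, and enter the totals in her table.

Her plan is sound. Counting across a family becomes risky when the counts are predicted from sequence. A program that misses a helix in one member can repeat the mistake in its relatives, so its general benchmark score may be a poor guide. The extent of that problem varies between laboratories, and anyone using predictors should check several against known family members.

Here, every count comes from an experimental structure of the protein itself. No sequence predictor is involved, so the similarity among the proteins has no prediction error to multiply. Comparing programs or building a consensus would add nothing.

She should select one chain per protein and follow it from the N-terminus to the C-terminus, counting each helix that passes from one face of the bilayer to the other. Short helices lying along the surface do not count. She should then record the total beside the structure's identifier and chain, so that a reader can verify it. The totals can be reported directly as observed helix counts.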